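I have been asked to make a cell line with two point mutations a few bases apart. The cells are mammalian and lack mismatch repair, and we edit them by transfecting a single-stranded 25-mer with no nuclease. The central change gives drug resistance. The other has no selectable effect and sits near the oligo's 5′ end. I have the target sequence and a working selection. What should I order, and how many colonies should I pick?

My first thought is that resistance will bring both changes along, but it only reports the centre. After annealing, the first six to eight nucleotides are apparently cut away by an endonuclease, so perhaps one colony in ten would keep the outer change. Capping the 5′ end won't help, because the cut is internal.

What I need to protect is the backbone just inward of that change. Counting from the 5′ end, I'll put the selectable base at 13 as a locked nucleic acid. The second change, at position k, stays ordinary DNA, and the three linkages from k to k+3 become phosphorothioates. The rest stay phosphodiesters. I mustn't slide the block further in, since that leaves cleavable bonds beside the mutation.

Most colonies should then carry both changes. The evidence covers only position 5 at one locus, so I'll pilot protected and unprotected oligos, comparing resistant colonies per cell multiplied by the double-edited fraction. I'll plate generously, as the extra mismatch lowers yield. If retention reaches 70%, ten colonies give me five clones with 95% probability.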